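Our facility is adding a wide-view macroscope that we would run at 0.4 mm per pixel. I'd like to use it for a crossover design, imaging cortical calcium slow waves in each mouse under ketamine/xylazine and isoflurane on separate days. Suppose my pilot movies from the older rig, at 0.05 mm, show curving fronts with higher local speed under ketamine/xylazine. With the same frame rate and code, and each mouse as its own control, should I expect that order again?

You can't count on it. Larger pixels alone can raise isoflurane speeds past those under ketamine/xylazine, and pairing sessions within a mouse does nothing to remove that dependence. You may also see fewer, more planar waves, which would not show that the new rig measures speed better. The reversal is known from limited data in one mouse line at 25 Hz, and its cause is unresolved, so I can't say whether your curves will cross.

Your pilot movies can give you a preview. Average them into progressively larger blocks, from 2 × 2 up to 8 × 8 pixels, which matches 0.4 mm. Rerun wave detection on every version with the clustering distances converted to that grid. For each anesthetic, chart speed, planarity, number of waves and time between waves against pixel size. Give the 0.05 mm result no automatic priority, and compare the two rigs only at equal spacing.

Since local speed is your main question, acquire the crossover at fine resolution, repeat this series on it, and specify the spacings at which each ordering holds.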